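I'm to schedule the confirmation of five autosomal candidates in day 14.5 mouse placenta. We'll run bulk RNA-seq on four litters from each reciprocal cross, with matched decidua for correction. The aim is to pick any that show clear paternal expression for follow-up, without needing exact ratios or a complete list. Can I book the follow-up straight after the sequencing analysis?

I'll be attributing RNA to an organ that comes out with some of its neighbour attached, and a bulk measurement lumps the two together. The awkward neighbours here are maternal cells at the invasion front. They are probably too diluted in bulk decidua for their own genes to be fully subtracted, so a maternal call can pass every filter and still need testing in fetal cells. That would add weeks.

Which way could they push my genes, though? They carry only the mother's alleles. They may well be present, and could weaken a paternal bias, but can't create one. Any gene that reads clearly paternal in both crosses does so despite them, and we claim nothing about the others.

I'll run the standard analysis, require a significant, replicated paternal bias of at least 0.4, and book the follow-up directly afterwards.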